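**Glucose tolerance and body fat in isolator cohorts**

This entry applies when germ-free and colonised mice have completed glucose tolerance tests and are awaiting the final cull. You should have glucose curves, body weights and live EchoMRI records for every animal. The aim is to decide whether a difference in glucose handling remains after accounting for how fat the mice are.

1. Use dissected depots as the adiposity covariate. EchoMRI can variably register germ-free caecal contents as fat, so leaner mice may appear matched and an effect of leanness may look independent of fat.
2. Do not patch the scans. Deducting caecal weight from body weight leaves the fat reading unchanged, while rescanning after excision can elevate it in conventional animals.
3. Assign one operator to weigh each mouse and then remove and weigh the full caecum, because its size betrays the group.
4. Assign a blinded operator to dissect and weigh interscapular brown, inguinal white and visceral white fat at fixed landmarks, so that expectations cannot guide trimming.
5. Compare each depot in grams, adjusting for live lean mass if needed. Total weight misleads because roughly 10% of a germ-free mouse is caecum.
6. Fit glucose area under the curve = intercept + group effect + slope × summed depot mass. Call the result depot-adjusted, since some fat goes unweighed.
7. Plot scanner fat against depot totals by group, because the supporting evidence is sparse. High or scattered germ-free points suggest interference.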